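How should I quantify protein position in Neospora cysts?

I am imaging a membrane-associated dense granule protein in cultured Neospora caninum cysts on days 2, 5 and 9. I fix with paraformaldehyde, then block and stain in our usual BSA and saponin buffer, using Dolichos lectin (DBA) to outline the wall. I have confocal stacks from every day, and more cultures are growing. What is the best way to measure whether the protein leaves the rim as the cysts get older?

Images like yours record the protein that remains after hours in detergent and that antibodies can reach. Both retention and access can change with age. In the related parasite Toxoplasma, even 0.01% saponin left in the buffers can strip GRA5 from mature cyst rims, imitating inward movement. Neospora may differ, so pilot days 2 and 9 first.

Fix three coverslips per age in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine. Give one 0.01% saponin for 10 minutes, rinse, and use no detergent afterward. Block the others for 30 minutes in 0.01% saponin or 0.2% Triton X-100, keeping each detergent throughout staining. You need these because the brief pulse leaves Toxoplasma walls unstained by DBA on days 1 to 3.

Locate cysts by transmitted light and confirm them with a bradyzoite marker. For each age and treatment, divide rim-positive cysts by cysts imaged. If the rim survives the pulse but vanishes with continuous detergent, suspect extraction and base your time course on pulsed coverslips.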